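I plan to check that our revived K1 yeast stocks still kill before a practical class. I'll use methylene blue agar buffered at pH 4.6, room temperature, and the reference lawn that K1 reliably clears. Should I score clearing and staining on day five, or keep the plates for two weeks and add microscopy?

Toxin inactivation is the usual worry, but your acidic buffer and mild temperature suit K1.

Your two scores do rely on the same event, injury. Such dependence can hide things, as when two antibody stains both overlook a tissue protein, possibly because its shape is inaccessible. With yeast, it misleads when the response takes another form: a late white halo of elongated survivors gets recorded as nothing.

Your reference lawn, however, is known to respond by dying, and that is the activity you are checking. Conventional scoring fits those conditions, so choose the five-day assay. Keep stocks that give a clear zone with a blue border, label them "killing confirmed", and discard the plates after reading.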